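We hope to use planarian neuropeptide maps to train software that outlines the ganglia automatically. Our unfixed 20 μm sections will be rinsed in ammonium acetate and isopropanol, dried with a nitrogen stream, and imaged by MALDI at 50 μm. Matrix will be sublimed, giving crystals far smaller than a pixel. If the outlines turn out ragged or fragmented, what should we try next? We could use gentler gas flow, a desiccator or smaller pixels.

Coarse matrix crystals get blamed for most patchy images, but yours will be too small to explain it.

Notice that all your alternatives still let liquid evaporate from a delicate, porous sample. The force on a pore's walls depends on the liquid's surface tension and the pore's width, so slowing the process does not remove it. Even a liquid with low surface tension can exert several atmospheres in very fine pores.

In your case the liquid is isopropanol and the walls are unfixed tissue. That force is probably what cracks planarian sections, which happens in a desiccator as well as under nitrogen. Smaller pixels would only record the fissures more sharply, and your software could learn to treat them as anatomical borders.

I would go to supercritical CO₂ drying next, or indeed start with it. Cracks already matter at 50 μm, and this method minimizes them while keeping neuropeptides detectable and localized. Ask an electron microscopy facility for its critical point dryer. After the 30 s isopropanol rinse, immediately submerge the section in isopropanol in the chamber. Fill slowly with bone-dry liquid CO₂, and purge for 4 min, extending this if solvent lingers. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi while keeping it warm, and vent. Before accepting an image for training, inspect the section for remaining damage and check the ganglia against a nuclear-stained neighbour.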